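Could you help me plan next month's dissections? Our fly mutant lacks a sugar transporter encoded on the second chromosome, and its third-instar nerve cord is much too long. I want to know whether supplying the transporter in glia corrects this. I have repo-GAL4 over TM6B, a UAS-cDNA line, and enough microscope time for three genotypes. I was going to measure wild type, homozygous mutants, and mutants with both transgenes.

Replace your plain mutants with mutants carrying one copy of repo-GAL4. This driver is a lethal insertion in repo, which glia need to differentiate, and it can stretch an already long cord by nearly half. Your cDNA could therefore shorten the cord considerably and still leave it as long as a plain mutant's. Evidence for this enhancement is thin, so its size in your stock is unknown.

1. Collect wild type (W), homozygous mutants with the driver (D), and homozygous mutants with the driver and one UAS copy (R). Give D and R the same driver chromosome and any imaging reporter.
2. Discard Tubby larvae, whose short bodies limit elongation.
3. Estimate rescue as the difference in means, D − R, with its confidence interval. Divide by D − W for the fraction rescued.
4. When time allows, add plain mutants (M) to estimate the driver's effect, D − M, and UAS-only mutants to test for leak.

Partial shortening might only undo the driver's contribution, so confirm with an independent glial driver before claiming that the original defect is repaired.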